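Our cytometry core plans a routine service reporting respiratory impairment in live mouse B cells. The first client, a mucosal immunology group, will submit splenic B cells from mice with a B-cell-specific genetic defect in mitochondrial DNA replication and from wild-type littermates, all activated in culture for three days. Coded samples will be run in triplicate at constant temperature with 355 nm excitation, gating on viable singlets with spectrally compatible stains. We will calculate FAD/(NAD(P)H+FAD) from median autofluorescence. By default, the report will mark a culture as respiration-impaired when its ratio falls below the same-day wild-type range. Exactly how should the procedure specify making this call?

The default rule assumes that impaired respiration accumulates fluorescent NADH and converts flavins to their dim, reduced form, lowering the ratio. That generally holds when the respiratory chain is acutely blocked in otherwise identical cells. Coding, constant temperature, compatible stains and viability gating handle much of the technical variation, but cannot make these cultures otherwise identical.

Your mutant cells will have spent three days activating with a chronic mitochondrial defect. Such cells can change their mitochondrial mass and their content of flavoproteins, which are nuclear-encoded and can still be made when mitochondrial DNA is depleted. They can also reoxidize NADH through lactate production. Meanwhile, activation moves the reference, as wild-type cells enlarge, increase glycolysis and expand their NAD(P)H pools. Mutants that blast poorly or accumulate flavoproteins could therefore have a normal or higher ratio despite respiring less, although not all laboratories find this pattern. Triplicates would simply reproduce that result.

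With 355 nm excitation, NAD(P)H emission also spills into the flavin channel. That mainly compresses differences, so correcting it would not settle their direction. Flagging deviations on both sides would catch more mutants, but would still confuse altered activation with impaired respiration.

A low-ratio rule thus carries a real risk of reporting impaired cultures as normal. The procedure should read: “Report both channel medians and the ratio as below, within or above the same-day wild-type range. Describe a deviation in either direction as altered redox autofluorescence. A result within range does not exclude impairment. Call a culture respiration-impaired only using a direction and cutoff validated against oxygen consumption for that model and activation protocol.” For this client, establish that relationship by measuring basal and maximal oxygen consumption on aliquots of the same day-three cultures, and let respirometry make the call until the ratio is shown to track it.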